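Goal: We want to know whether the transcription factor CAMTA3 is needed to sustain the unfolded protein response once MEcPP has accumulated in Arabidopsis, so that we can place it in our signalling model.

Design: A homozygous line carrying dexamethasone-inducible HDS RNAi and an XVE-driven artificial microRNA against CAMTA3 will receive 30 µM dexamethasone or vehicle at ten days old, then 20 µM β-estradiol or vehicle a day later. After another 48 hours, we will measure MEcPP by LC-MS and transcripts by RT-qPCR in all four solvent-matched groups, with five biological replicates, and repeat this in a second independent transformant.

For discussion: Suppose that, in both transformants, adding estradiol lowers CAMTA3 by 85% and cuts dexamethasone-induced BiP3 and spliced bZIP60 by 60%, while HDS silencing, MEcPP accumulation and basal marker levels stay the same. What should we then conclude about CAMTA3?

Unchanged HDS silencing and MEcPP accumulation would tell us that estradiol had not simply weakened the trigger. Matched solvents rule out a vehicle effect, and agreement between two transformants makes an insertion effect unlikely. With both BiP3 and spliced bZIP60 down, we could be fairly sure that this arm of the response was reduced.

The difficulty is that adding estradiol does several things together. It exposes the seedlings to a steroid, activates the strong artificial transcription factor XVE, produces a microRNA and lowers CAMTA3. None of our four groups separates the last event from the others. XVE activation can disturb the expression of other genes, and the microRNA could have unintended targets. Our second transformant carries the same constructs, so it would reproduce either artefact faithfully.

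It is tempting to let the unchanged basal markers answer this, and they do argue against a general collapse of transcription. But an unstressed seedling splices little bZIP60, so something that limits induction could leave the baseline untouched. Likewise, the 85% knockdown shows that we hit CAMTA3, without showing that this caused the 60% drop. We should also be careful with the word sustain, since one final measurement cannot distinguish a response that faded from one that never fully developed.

That question of timing can wait, because we have not yet dealt with the first event in the chain. Could the steroid alone blunt the response? Our seedlings spend two days in 20 µM estradiol, and nothing in the design shows that this is inert during stress. If it dampened induction, both transformants would give exactly these results, even with CAMTA3 playing no part.

We should conclude only that estradiol treatment lowers the induced markers in these lines, and leave CAMTA3 out of the model for now. First we should give the parental HDS RNAi line, which lacks the XVE construct, dexamethasone with and without estradiol, alongside both transformants at the same doses and times. We can then test the interaction between genotype and estradiol on log expression. A similar drop in the parent would point to estradiol and leave no evidence for CAMTA3. A clearly larger drop in the transformants would implicate the construct, and rescue with a microRNA-resistant CAMTA3 would then be worth doing to exclude XVE and unintended targets.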